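A rehydration score is meant to tell us how much of a drink stays in an athlete. Usually it is intake minus urine. But concentrated milk drinks can be poorly absorbed, and the water that leaves in stool is scored as retained, flattering the drink. Whenever a quantity has two possible fates and the arithmetic allows only one, that one is exaggerated.

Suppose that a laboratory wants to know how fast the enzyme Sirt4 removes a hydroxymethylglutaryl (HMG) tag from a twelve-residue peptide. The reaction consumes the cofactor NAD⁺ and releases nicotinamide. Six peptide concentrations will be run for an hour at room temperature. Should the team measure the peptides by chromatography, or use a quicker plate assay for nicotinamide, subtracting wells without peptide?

The plate assay also assumes a single fate. Consumed NAD⁺ corresponds to the water that never appears as urine, and tag removal to true retention. The overlooked exit is hydrolysis, in which NAD⁺ is split and nicotinamide released while the tag stays put. Counting both makes the enzyme look too fast.

How much too fast is a matter of measurement. HMG peptide is a good Sirt4 substrate, yet limited evidence puts tag removal at only about 40% of nicotinamide release, a 2.5-fold overestimate. With an acetyl tag, the two agree. Peptide-free wells cannot help, since the HMG peptide itself provokes the waste.

The physiologist can collect the missing loss, but here it is simpler to count the product. Choose chromatography. Stop starting and final samples with an equal volume of 0.5% trifluoroacetic acid, quantify tagged and untagged peptide against standards, and confirm that the loss of one matches the gain of the other.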